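Dear student,

A hasty reader might decide that nearly all the vaccine-specific T cells in a tumor work well, after dividing cytokine producers by the cells that bind a receptor probe. Yet the probe can miss impaired cells, probably because their receptors are too few or too weak. The total is too small, so the fraction is flattering.

Consider also microglia, the brain's immune cells, when they develop without the actin regulator Arp2/3. Some lose much of the CD11b marker used to sort them, and the most changed risk being discarded. The reason is unknown. What links the cases is that being counted depends on remaining fairly normal.

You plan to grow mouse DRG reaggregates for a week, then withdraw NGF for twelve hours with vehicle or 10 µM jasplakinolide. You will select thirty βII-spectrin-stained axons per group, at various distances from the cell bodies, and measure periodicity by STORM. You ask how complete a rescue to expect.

Your sample, too, admits only what keeps its label, and such samples understate harm. Spectrin staining is your probe or CD11b, and any stretch that loses it is your uncounted cell. I expect a convincing rescue of periodicity that overstates how much skeleton remains.

The comparisons could not tell you that the loss comes from the protective drug. Withdrawal disorders spectrin without reducing coverage, while this dose keeps most regions ordered and leaves some empty. We do not know the mechanism.

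Please choose axons by βIII-tubulin and keep those with spectrin gaps. Sample from about 3 mm out to 40 µm before the tip, because healthy proximal axons appear poorly periodic, although the evidence is limited. Add drug and vehicle groups with NGF to learn how large the loss is in your hands. Then bring me two plots, one of periodicity amplitude and one of the fraction of tubulin centerline occupied by spectrin.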